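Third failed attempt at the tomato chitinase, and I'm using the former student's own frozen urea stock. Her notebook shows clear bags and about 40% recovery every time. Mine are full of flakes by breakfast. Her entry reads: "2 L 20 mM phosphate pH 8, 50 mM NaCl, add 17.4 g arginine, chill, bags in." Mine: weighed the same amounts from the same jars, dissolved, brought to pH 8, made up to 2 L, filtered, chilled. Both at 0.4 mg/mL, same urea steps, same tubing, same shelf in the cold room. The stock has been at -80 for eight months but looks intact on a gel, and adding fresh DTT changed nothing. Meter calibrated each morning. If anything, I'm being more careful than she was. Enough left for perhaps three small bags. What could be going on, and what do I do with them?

My strong suspicion is your pH adjustment. Her 17.4 g in 2 L is exactly 50 mM arginine free base, and she added it to buffer that was already at pH 8, with no mention of readjusting. That overwhelms 20 mM phosphate, so her bath was probably around pH 10 to 10.5, while yours really is 8.

The higher pH helps disulfides reshuffle and gives the chains more negative charge, keeping them apart. Some tomato chitinases are basic, so pH 8 may also be close to your protein's pI. The stock is a much less likely culprit after storage at -80.

1. Before using any protein, make 100 mL exactly her way, adding 0.87 g arginine to the pH 8 phosphate and salt, and measure it. A reading near 10 or above confirms that your baths differ.

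2. Run the first bag at 0.4 mg/mL with her recipe, unadjusted at every urea step, and record each pH. Your three failures already serve as the pH 8 control. Spin the product, measure soluble protein and assay activity at the usual assay pH, since a clear bag doesn't prove folding.

3. If it works, repeat with the other two. Check her notes for what came next, and test any move to storage pH on a small aliquot first, as it could still precipitate near its pI.

4. If it flakes, try the second bag in her buffer at 0.1 mg/mL, with 1 mM reduced and 0.2 mM oxidised glutathione, to reduce aggregation and help disulfide pairing.

5. If that fails too, save the last portion to run beside freshly prepared inclusion bodies. That will test for stock damage such as carbamylation, which an ordinary gel would miss.

If you still have the flakes, spin them down and redissolve them in fresh 8 M urea with 10 mM DTT. They should be mostly your chitinase, and may buy you several more attempts.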